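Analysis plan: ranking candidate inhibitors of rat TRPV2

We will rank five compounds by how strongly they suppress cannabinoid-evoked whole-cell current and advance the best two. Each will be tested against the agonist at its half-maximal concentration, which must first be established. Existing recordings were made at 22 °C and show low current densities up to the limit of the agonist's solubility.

The challenge concentration will come only from cells primed by one agonist-free ramp to about 60 °C and subsequently kept at 42 °C. Priming alone can leave room-temperature currents rising for minutes, which would bias the EC50 and mask inhibition. We will fit plateau currents after subtracting the primed warm baseline, then test inhibitors under identical conditions.

Because this procedure is only lightly validated, ranking will proceed only if pilot currents level off both over time and at the highest concentrations. Conclusions will apply to heat-primed channels at 42 °C.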